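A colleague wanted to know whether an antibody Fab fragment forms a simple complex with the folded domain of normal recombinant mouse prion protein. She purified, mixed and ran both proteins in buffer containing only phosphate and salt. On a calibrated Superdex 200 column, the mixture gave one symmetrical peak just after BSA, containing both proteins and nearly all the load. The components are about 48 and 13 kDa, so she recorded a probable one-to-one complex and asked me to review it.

Prion protein near BSA deserves a second look when the sample consists of detergent-treated prions run in detergent-free buffer. Those particles apparently cling to the resin until the sample's micelles free them, and the micelles can also swamp light scattering. Sizing then requires something independent of the column, such as sedimentation. Protease-resistant material from late-disease brain is mostly hundreds of kilodaltons to megadaltons, whereas early-infection or freshly amplified material can be mostly small oligomers. Findings differ among laboratories, so anyone with such samples should check their own.

Her proteins, however, have only been in phosphate and salt. There are no micelles to release anything at that position, and she recovered nearly everything she injected. Her ordinary reading stands, with no need for gradients.

She should plot the standards' log masses against elution volume, interpolate the peak, and compare it with the expected sum of 61 kDa. I approved the entry as an apparent mass consistent with a one-to-one complex, with the column, buffer and standards listed.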